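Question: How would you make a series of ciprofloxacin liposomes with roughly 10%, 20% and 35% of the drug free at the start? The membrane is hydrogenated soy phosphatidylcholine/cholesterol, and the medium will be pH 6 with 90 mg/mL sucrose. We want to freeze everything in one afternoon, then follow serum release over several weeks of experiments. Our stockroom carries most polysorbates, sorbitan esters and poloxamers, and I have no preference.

Best answer: That shelf invites you to treat members of a chemical family as interchangeable in a process harsher than ordinary mixing. Similar behaviour in solution doesn't establish similar behaviour through freezing, and where failures are unexplained, family resemblance gives you nothing to predict from. Pick a bottle by convenience and you may thaw weeks' worth of unusable sediment.

In this formulation, sucrose doesn't stop polysorbate 80 from agglomerating the lipid. Sorbitan monolaurate, sorbitan monooleate and poloxamers L44 and L62 also fail. Polysorbate 20 and Brij 30 work, for reasons still unknown. Brij 30 only reaches about 20% free drug at 0.3%, so use polysorbate 20.

Dilute to 12.5 mg/mL drug, keeping your sucrose at about four times the lipid weight. Try 0.05%, 0.1% and 0.2% surfactant for your three targets. After thirty minutes of equilibration, freeze 1 mL portions in liquid nitrogen. These figures rest on few replicates, so thaw a pilot set first, look for deposits at once and half an hour later, and adjust from the measured free drug. Test each vial promptly after thawing.

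Describe the series as differing mainly in burst. Freezing crystallizes the drug left inside, so expect that portion to emerge at around half the unfrozen rate, and run unfrozen and surfactant-free frozen controls to confirm it.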